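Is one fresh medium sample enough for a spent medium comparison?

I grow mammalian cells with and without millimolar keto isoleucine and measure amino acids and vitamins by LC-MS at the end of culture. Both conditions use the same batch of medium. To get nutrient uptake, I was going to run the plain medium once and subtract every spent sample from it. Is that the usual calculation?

You could end up reporting that treated cells devour riboflavin which they never received. Keto isoleucine can deplete it in fresh medium, perhaps by around two thirds at 10 mM. That figure is poorly replicated, so don't use it to adjust your data. The loss is also selective, as thiamine forms adducts yet remains essentially unchanged.

Give each condition its own baseline. Sample each finished medium just before use and quantify riboflavin against a labeled internal standard to rule out ion suppression. Then incubate both media without cells beside your cultures. For each condition, estimate uptake as its starting concentration minus its spent concentration minus its cell-free loss, and divide by viable cell density integrated over time.

If riboflavin differs by more than assay scatter, your cells also had different supplies of a vitamin needed for respiration. Top it up in an extra treated culture, confirm the level by assay and see whether the response changes. If the two media match throughout use, there is nothing to fix.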